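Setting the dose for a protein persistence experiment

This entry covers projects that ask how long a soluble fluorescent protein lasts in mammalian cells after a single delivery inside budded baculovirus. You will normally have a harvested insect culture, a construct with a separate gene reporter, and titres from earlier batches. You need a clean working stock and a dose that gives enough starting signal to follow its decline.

1. Filter the clarified harvest at 0.45 µm before concentrating it, because virus treated at this stage still delivers protein well.
2. Pellet, resuspend and aliquot aseptically, leaving the concentrate unfiltered. A final filtration can leave too little delivered protein to track, although the titre looks normal.
3. Culture a sample, since careful handling cannot guarantee sterility.
4. Choose the dose from cellular cargo fluorescence at 4–8 hours across a dilution series, because titre reports only DNA delivery.
5. Test any extra handling against untouched stock at matched, non-saturating transducing units per cell, so that cargo loss shows up before the time course.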